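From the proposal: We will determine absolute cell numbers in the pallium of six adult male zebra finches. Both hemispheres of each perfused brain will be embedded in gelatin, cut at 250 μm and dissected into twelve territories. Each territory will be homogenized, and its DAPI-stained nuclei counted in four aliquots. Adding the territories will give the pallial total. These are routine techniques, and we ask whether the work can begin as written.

Review: I would make one change first. The total is assembled from many separately handled pieces, and is never measured in any other way. When a sample is repeatedly cut, trimmed and moved, a little can stay behind each time, and such losses add up because they all have the same sign. Replicates taken afterwards agree, since they sample only what survived.

Here each territory reaches the homogenizer as fragments of several sections, so I suspect that the finches will be credited with too few cells. In fixed mouse cortex, sectioning and microdissection can leave the sum 25-30% below the intact count with nothing visibly missing, probably through this kind of accumulation. The shortfall in birds needs its own measurement, and the mouse correction of about 1.4 should not be borrowed.

Please section only one hemisphere per bird. Dissect the opposite pallium whole, following the same outer boundaries and treating fibre tracts alike, and count it. Divide that count by the sum of the twelve territories, then multiply each territory by this ratio before averaging across birds. This assumes symmetric hemispheres and equal proportional loss. Report the raw counts with all six ratios, which should lie near 1 if my suspicion is unfounded.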